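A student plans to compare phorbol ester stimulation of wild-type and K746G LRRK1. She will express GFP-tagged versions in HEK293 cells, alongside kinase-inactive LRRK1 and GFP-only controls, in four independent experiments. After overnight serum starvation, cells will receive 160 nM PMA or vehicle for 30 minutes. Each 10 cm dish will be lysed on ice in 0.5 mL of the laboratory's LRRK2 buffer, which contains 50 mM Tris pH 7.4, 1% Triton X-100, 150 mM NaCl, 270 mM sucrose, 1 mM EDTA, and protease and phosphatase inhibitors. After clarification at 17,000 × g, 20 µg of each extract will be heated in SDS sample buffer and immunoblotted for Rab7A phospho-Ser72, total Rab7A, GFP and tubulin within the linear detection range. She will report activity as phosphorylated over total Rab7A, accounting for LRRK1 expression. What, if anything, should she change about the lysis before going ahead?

The phosphorylation being measured happens in living cells, before any buffer touches them. Lysis therefore has to recover Rab7A, preserve its phosphorylation state and extract a representative sample of LRRK1. A buffer borrowed from LRRK2 work should be judged against those three jobs.

Rab7A is held on membranes by lipid anchors, so a detergent-free extraction could leave much of the relevant pool behind. Here, 1% Triton X-100 with 150 mM salt should dissolve endosomal membranes and keep Rab7A in the 17,000 × g supernatant. The same reasoning applies to LRRK1 recruited to membranes after PMA treatment. Half a millilitre is a reasonable volume for a 10 cm dish and should give ample concentration for loading 20 µg.

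Could the signal change in the tube? Continued kinase activity might exaggerate the effect of an activating variant such as K746G, but lysis dilutes ATP, EDTA binds the magnesium that kinases require, and the samples are cold. Loss of phosphate is restrained by the cold and the phosphatase inhibitors, while the protease inhibitors protect the large GFP fusion used to judge expression.

A subtler question is whether LRRK1 stays activated after detergent separates it from membranes and protein kinase C. That would matter if she intended to immunoprecipitate the enzyme and assay it afterwards. Her extracts go into hot SDS, however, and the record of activity is the phosphate already attached to Rab7A. The enzyme does not need to survive in working order.

Finally, PMA might raise Ser72 phosphorylation through endogenous LRRK1 or another kinase. That is unrelated to lysis, and her GFP-only and kinase-inactive controls will reveal its size. Vehicle treatment similarly separates a higher baseline in K746G from a stronger response to stimulation.

The buffer is very likely to do everything this experiment asks of it. She should go ahead with the lysis as written.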